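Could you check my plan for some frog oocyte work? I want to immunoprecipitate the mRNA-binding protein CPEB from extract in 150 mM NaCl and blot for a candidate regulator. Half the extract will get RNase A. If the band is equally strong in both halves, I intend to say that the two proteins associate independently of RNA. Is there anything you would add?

Add digests at high salt. Some partners of overexpressed human CERKL withstand either RNase or high salt but lose binding under both, perhaps because salt exposes buried RNA. Your complex could do likewise.

Divide one extract into pairs at 150, 450 and 600 mM NaCl. Then give one tube per pair 100 µg/mL RNase A and the other buffer, incubate alike and immunoprecipitate. Compare regulator per unit of CPEB within each pair. If it falls only when digestion and high salt are combined, report the association as RNA-dependent at high salt.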